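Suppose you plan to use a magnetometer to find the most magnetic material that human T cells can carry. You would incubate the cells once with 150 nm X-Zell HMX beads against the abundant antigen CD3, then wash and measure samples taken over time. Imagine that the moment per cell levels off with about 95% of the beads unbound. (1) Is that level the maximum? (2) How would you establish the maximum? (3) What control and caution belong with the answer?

A single incubation of these cells and beads can level off at a third to a half of the attainable load, whichever instrument reads it.

(1) You cannot conclude that it is. The plateau rises with bead dose, so neither flatness nor spare beads shows that the cells are full.

(2) Load in rounds. Incubate 10^6 cells with 16 µg of beads in 100 µL of PBS with 5% BSA for 30 minutes at 4 °C, mixing every 10 minutes. Pellet, resuspend and repeat, adding 48 µg in round two and 16 µg in each later round. Wash and measure a parallel tube after each round. The load can double or triple and flatten by round three, so include a fourth and a higher dose.

(3) Treat antigen-negative cells identically, since background accumulates and pelleted aggregates add signal. Rounds are not proven better than one incubation of equal total dose and time. Report the background-corrected moment as the maximum only once more beads stop raising it.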